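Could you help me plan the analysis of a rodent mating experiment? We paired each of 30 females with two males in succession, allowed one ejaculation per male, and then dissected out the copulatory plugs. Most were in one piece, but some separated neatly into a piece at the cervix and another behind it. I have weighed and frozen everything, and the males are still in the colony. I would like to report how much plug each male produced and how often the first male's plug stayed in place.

Your divided plugs cannot supply a mass for each male, because even a neat break may fall within one male's material. In bank voles, the cervical piece can contain protein from both males, with only part of the second male's plug behind it. Assigning by position then takes mass from the second male and credits it to the first. Weighing reveals neither that amount nor how much of the first plug was lost. The evidence is limited, so there is no correction factor or known mixing rate for other species.

1. Tabulate each piece's position and mass, plus the total per female.
2. Wherever mixing is suspected or confirmed, including your divided plugs, enter both males' masses as missing. Exclude those cases from individual mass analyses and report their number.
3. Keep them in the retention analysis, marking retention judged by eye as unconfirmed.
4. Rest each male for at least a week, then weigh his plug from a separate single mating. Seminal vesicle mass can substitute once you have checked that it predicts single-male plug mass in your colony.

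Intact plugs usually come from the second male, but some are fused. Confirming origin will require new, labelled matings.

1. For at least 40 days, feed one male a diet with half its lysine carbon-13 labelled, and his rival a matched unlabelled diet.
2. After the double mating, sample both ends of intact plugs and both halves of every separate piece.
3. Digest with trypsin and run mass spectrometry, selecting an abundant plug peptide with one lysine that appears in all samples.
4. Calculate the labelled male's share as H / [r(H + L)], where H and L are the heavy and light peak areas and r is his own protein's heavy fraction. Confirm from single matings that r is about 0.5.
5. Check that other plug peptides agree.

Composition can vary along a mixed plug, so do not multiply these shares by its total mass. Plugs confirmed to have one source can be assigned directly.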